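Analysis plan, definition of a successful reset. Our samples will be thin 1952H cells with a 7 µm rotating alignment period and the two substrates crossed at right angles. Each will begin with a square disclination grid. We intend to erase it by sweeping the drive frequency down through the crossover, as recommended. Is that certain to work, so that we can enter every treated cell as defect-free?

We will use the sweep and verify every cell. The drive will run from 5 kHz to 1 kHz at 8 Vrms, bracketing the crossover at our temperature, then hold and switch off. This leaves fewer defects than direct low-frequency drive, after which the grid can partly return, but some can remain.

Where grid persists, we will confirm that we passed the crossover, then try sweeping more slowly or raising the voltage. Each cell will be classified from its relaxed, zero-field images, including images without polarizers to reveal faint lines.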